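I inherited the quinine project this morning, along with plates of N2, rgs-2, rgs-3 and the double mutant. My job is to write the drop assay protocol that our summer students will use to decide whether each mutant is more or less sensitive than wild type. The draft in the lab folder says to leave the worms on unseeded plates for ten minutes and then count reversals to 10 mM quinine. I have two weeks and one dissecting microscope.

The wait is what I have to settle first. At ten minutes these mutants can all look defective, yet later they become hypersensitive. Changing it to 30 minutes would not be enough, because the singles have switched by about then while the double needs roughly 45 to 60. Even with perfectly matched controls, the students could get its direction wrong.

The proposed reason is that excess signaling in the ASH sensory neurons reduces their output until food deprivation damps it enough. Losing two inhibitors would lengthen that process. This explanation of the delay is untested and the timings have little evidence behind them, so I need my own curves.

1. I will run all four strains at 10, 30, 45 and 60 minutes off food. Each point gets separate animals, and I will stagger transfers so that scoring stays close to the intended minute.
2. At each point I will use buffer, 1 mM quinine to reveal hypersensitivity, and 10 mM to reveal failure. The drop goes ahead of a forward-moving worm, and a reversal counts within four seconds of contact.
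3. I need at least 40 animals per condition over three days. That pins differences down only to about 20 percentage points, so subtle effects will need more.
4. I will subtract the N2 fraction responding from each mutant fraction at the same dose and time. N2 avoidance falls off food too, so an early control cannot serve for later points.
5. I will plot the differences against time and test for a genotype-by-time interaction, continuing beyond an hour if a curve is still climbing.

Only then will I choose the students' testing times and confirm them on fresh worms. The protocol will require a dose and time beside every phenotype, and a longer wait before anyone writes "insensitive."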